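A yeast biologist would naturally assume something special about α-synuclein if it formed spots in cells with faulty sphingolipid synthesis while soluble proteins did not. Yet green fluorescent protein does the same when given a membrane anchor. Those cells mishandle membrane-bound cargo in general.

I also read about acid and base pumped into opposite sides of a shallow well to make and unmake a surfactant. The resulting swirls suggest surface tension, but persist when no surfactant can form, perhaps because the feeds are dense. In each case, the circumstances of the test produce an effect for which the featured ingredient gets the credit.

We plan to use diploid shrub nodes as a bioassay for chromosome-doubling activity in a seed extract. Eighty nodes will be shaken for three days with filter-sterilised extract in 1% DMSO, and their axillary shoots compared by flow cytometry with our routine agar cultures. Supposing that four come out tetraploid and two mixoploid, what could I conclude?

My featured ingredient also comes with circumstances that the comparison lacks. Agar cultures, like the soluble proteins, never bear the load, and the agitated DMSO medium, like the feeds, would be there even if the extract were inert. I could spend months fractionating an activity that doesn't exist. The cases share only a logic, though, and my control can be simpler than a dummy protein.

Shaking with solvent alone can produce both tetraploids and mixoploids in at least one shrub species, possibly through stress, and 5% could be entirely background. I could say only that polyploids were recovered and that the extract's contribution was unknown. To say more, I need 80 concurrent nodes with the same DMSO, shaking and subcultures, scored for survival and for ploidy at one shoot per survivor. I'll call the extract active only if it beats them by Fisher's exact test.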